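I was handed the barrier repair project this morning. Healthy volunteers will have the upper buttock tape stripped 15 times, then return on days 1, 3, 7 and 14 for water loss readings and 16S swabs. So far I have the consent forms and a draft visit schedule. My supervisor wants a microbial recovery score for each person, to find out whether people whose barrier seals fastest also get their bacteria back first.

The correlation will only be as good as the score, and the score is a distance from some starting community. Which one should I use? The surface is a reasonable match on day 1, but by day 14 the community tends to look more like deeper stratum corneum. Someone could be recovering well and still score badly.

My first thought is to add a swab of the fresh wound. But at around 15 strips, bacterial DNA is undetectable at this site. I would be correlating water loss with distance from reagent contaminants. The reference has to be shallower than the injury, at about 10 strips.

That number rests on thin evidence, and other labs' results are mixed, so I will begin by checking it.

1. Using our tape and pressure, I will measure 16S load by qPCR after 0, 5, 10 and 15 strips. The deepest level reliably above blanks becomes my deep reference.
2. On day 0, I will mark three 2 cm² patches on one buttock and give them 0, 5 and 10 strips, adjusted to the pilot.
3. I will swab each straight away, once, with about 50 firm strokes of a moistened swab. Keeping them separate guards against removing bacteria or mixing layers.
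4. On the other buttock, I will strip four unswabbed patches 15 times and sample a different one at each visit. Intact patches will track natural drift.
5. I will extract air-exposed swabs alongside, require every baseline to exceed them, and check any pre-amplification for distortion.
6. I will compute weighted UniFrac from each follow-up to that person's surface and deep baselines, since people differ more than depths do.

That gives me two scores to relate to water loss, and I will report both. I won't call the deep community the true residents, as that remains a hypothesis.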